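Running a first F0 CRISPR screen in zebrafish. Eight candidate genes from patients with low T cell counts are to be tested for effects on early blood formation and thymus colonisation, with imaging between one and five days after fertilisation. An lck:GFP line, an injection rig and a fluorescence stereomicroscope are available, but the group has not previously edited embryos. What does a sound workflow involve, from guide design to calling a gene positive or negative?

I would inject three guides per gene together as Cas9 ribonucleoprotein and score thymic GFP at 5 days. Check for duplicated orthologues, then use CHOPCHOP or CRISPOR to target separate, essential coding regions, avoiding polymorphisms in your stock.

Complex synthetic guides equimolar with Cas9 protein at 37°C for five minutes. Inject about 1 nl, containing roughly 10 to 30 fmol, at the one-cell stage. Practise on tyr until over 90% of embryos lack most pigment.

Each clutch needs uninjected siblings, non-targeting controls and a positive control such as rag1. Aim for 30 larvae per group in each of three clutches.

Record morphology and circulation at 1 to 2 days. Since lck:GFP misses early blood formation, add runx1/cmyb in situs around 36 hours, o-dianisidine at 48 hours and Sudan black at 3 days. Image the thymus on days 4 and 5 at fixed exposure, measuring GFP area and body length blind. Sequence target sites in about eight larvae per gene.

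Call a gene positive if the defect repeats in otherwise normally developed larvae with an independent guide set, then confirm by rescue or a stable line. Call it negative only with roughly 80% or more disrupted alleles and a working positive control. Even then, maternal product or paralogues can mask a role, so co-target duplicates and raise mutants for strong candidates.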